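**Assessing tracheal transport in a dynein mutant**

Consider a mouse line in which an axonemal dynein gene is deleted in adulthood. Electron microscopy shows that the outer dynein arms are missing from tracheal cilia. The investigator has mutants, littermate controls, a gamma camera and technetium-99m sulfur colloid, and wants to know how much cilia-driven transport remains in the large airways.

This measurement belongs immediately after euthanasia. Even quiet, anesthetized breathing pushes mucus mouthward, allowing mice with immotile cilia to clear tracer at roughly 80% of the normal rate. That contribution cannot be subtracted, because airflow adds little when cilia work and dominates when they fail. Once breathing stops, normal clearance largely persists, while clearance without working cilia approaches zero.

1. Give a ketamine/xylazine overdose, confirm death and proceed at once, keeping the delay consistent.
2. Maintain the body horizontal at 37°C with its airways intact.
3. Place subcutaneous radioactive alignment markers, then slowly deposit about 150 nL of colloid (10 µCi) near the bifurcation.
4. Begin imaging within 30 seconds and record for 15 minutes, excluding the stomach.
5. Calculate percent cleared as 100 × (1 − remaining counts/initial counts) and fit the initial slope, usually over five minutes.
6. Report 100 × mutant slope/control slope, using euthanized animals for both.

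Findings differ between laboratories, so verify that your euthanized controls approach their live rate and that euthanized mice with known immotile cilia clear almost nothing.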